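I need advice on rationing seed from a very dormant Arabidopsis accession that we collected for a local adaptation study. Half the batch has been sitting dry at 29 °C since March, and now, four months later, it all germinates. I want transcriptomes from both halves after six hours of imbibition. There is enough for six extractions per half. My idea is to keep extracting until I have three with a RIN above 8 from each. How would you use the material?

Drop the target of 8 for the stored half and prepare to sequence it at about 6 to 7. Months of dry warmth can leave fully germinable seeds roughly two RIN units below dormant ones, even after imbibition. You could use every seed chasing a score this half cannot give.

Spend one extraction per half on a paired pilot, since the estimate comes from a single type of red rice and may differ in Arabidopsis. Take those readings to your facility and settle on one library protocol that handles a RIN near 6.

Process three replicates per half side by side. Keep stored samples that are consistently lower while dormant controls remain intact. Save repeats for poor controls, inconsistent replicates or scores well under 6.

Put any remaining seed into a second incubation, cold and short enough that nothing germinates. Should both stored sets score low while only one separates strongly in clustering, that argues against RNA damage causing the separation. Do not simply regress out RIN, because it is confounded with dormancy and real differences would go with it.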